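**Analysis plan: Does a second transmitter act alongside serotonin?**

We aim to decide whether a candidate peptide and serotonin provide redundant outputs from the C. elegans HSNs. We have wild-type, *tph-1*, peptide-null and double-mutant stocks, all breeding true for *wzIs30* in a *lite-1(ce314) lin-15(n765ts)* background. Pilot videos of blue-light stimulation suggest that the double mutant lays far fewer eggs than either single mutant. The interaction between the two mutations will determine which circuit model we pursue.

**Main risk.** The interaction is interpretable only if all four genotypes have intact HSNs. Homozygous *wzIs30* disrupts HSN development in some animals. If the double mutant is especially susceptible, that damage could imitate redundancy even though every stock has the same transgene. We will therefore treat the pilot as provisional and base the analysis on heterozygotes, which normally have sound HSNs and respond well to light.

**Animals.** For each genotype, we will build and genotype a partner strain that lacks the transgene but retains *lite-1* and *lin-15*. We will mate transgene-homozygous males to the matching partner hermaphrodites and pick YFP-positive late L4 daughters. Paternal fluorescence excludes self progeny. Every experiment will start from new crosses, because selfing regenerates homozygotes.

**Assay.** Animals will spend 24 hours with or without all-trans retinal. We will count eggs during 60 seconds of blue light in about 20 animals per group, also recording latency and the fraction of nonresponders. We will not exclude bloated animals, since the mutations themselves may cause retention.

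**Anatomy.** We will inspect HSN cell bodies, processes and vulval synapses by YFP in all four genotypes and any rescue lines. The frequency of transgene damage and its effect on counts are unmeasured, so we will apply no numerical correction. Comparing morphology and baseline retention with the homozygous stocks will show whether dose matters here.

**Contrast.** Using mean counts, we will estimate the following quantity with a confidence interval, accounting for assay day:

I = (*tph-1* − double mutant) − (wild type − peptide mutant).

A positive value means that losing the peptide costs more eggs when serotonin is absent.

**Decision.** We will pursue the redundancy model if I is clearly positive and the HSNs are normal throughout. If double-mutant HSNs remain abnormal, we will report that developmental and signaling explanations cannot be separated.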